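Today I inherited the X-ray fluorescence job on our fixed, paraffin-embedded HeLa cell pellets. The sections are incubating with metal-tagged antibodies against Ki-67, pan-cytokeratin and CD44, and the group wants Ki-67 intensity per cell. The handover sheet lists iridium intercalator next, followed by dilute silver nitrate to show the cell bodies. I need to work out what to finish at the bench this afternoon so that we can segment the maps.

I need trustworthy nuclei above all, so I'm crossing out the silver. Applied after iridium, even 10 µM can produce flakes carrying both metals. The cell bodies might look fine while I counted flakes as nuclei, and ignoring the silver map wouldn't clean the iridium map.

I'll apply the intercalator, wash in Tris-buffered saline, dip in water and dry overnight. Pan-cytokeratin and CD44 can supply the outlines, provided they stain well. I'll rescale each so its 0.5th percentile becomes zero and its 99.5th becomes one, clip to that range, and average them.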